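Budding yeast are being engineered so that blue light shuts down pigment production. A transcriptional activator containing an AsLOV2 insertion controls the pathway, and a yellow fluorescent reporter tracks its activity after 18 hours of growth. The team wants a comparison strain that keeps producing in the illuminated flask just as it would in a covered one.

**Which mutation comes first?**

Choose Q513L (full-length phototropin numbering), which disrupts signaling from the flavin to the Jα helix.

**Why not the usual locked mutants?**

Over such long exposures, both "dark" C450V and "lit" I532E/A536E can retain roughly twentyfold responses in a strong switch.

**Will this carry over to yeast?**

That is uncertain, as support comes from mammalian cells and results vary among labs. Grow mutant and parent for 18 hours, lit and covered. Subtract plain-yeast fluorescence, then require a mutant dark/light ratio near one and output resembling the covered parent's.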